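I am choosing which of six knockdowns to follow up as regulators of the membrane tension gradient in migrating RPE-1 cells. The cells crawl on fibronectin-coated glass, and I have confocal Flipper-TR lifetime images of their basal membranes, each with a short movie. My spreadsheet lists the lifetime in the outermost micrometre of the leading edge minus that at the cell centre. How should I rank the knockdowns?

Recompute the score before ranking. On glass, the outer 1–2 µm reads high even without protrusion, probably because it includes unadhered membrane, which reads about 0.25 ns higher. The real gradient totals only about 0.2 ns, so a knockdown that abolishes it could still score well.

Plot lifetime against distance from the edge. Discard the width over which retracting rear profiles flatten, initially 2–3 µm, and fit a line to each front profile from there to about 10 µm. Rank by loss of slope relative to controls, using one window throughout.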